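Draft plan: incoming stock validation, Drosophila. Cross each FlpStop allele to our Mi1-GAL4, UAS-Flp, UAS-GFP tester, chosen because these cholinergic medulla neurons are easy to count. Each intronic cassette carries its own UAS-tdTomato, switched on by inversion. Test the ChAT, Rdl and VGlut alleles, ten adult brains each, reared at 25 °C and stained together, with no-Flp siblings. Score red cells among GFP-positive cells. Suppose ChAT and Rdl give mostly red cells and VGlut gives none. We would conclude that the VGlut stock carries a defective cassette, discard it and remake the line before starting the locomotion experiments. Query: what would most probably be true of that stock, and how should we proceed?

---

What must happen for a cell to turn red? Flp has to reach and invert the cassette. GAL4 then has to reach its UAS and drive tdTomato. Do the controls cover both steps? They show that the driver, Flp and staining work at ChAT and Rdl. Ten brains make bad luck unlikely. But none of that shows the VGlut site is accessible in Mi1.

What does this neuron do to the DNA around the cassette? Mi1 is cholinergic and receives inhibitory input, so I expect ChAT and Rdl to be active. It should keep VGlut off. As a neuron settles its transmitter identity, it can package unused genes in repressive chromatin. A cassette inside such a gene may be shut down with it.

Doesn't having its own UAS protect the reporter? Not reliably. It removes the need for the VGlut promoter, but UAS transgenes remain sensitive to their surroundings. Closed chromatin could block tdTomato expression, hinder inversion, or do both. Would the no-Flp siblings reveal this? No, they would be dark either way.

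Could the cassette really be broken? It could, but the only failure falls in the only gene these cells shouldn't express. That pattern favours silencing. A remade line at the same site would probably fail the same test.

I think the stock is most probably sound, though this cross cannot establish that. Keep it and retest with a glutamatergic driver, ideally in the motor neurons relevant to locomotion. Run PCR across the inversion junction in those flies, with no-Flp siblings for comparison. If they show red cells and inversion, proceed with the experiments. I would remake the line only if it also fails where VGlut is active.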